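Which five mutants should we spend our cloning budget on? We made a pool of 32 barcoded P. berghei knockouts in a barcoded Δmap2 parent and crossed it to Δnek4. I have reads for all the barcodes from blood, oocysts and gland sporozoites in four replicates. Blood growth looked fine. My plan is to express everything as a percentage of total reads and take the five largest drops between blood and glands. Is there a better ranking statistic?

Test the parent line before you rank anything. For each replicate and stage, divide the Δmap2 reads by the sum of Δmap2 and target reads. With two barcodes per mutant, a neutral background gives 50%.

Expect your blood samples to agree closely with that, but your oocyst and gland samples to run lower and disagree. Δmap2 appears to carry a cost after fertilization, perhaps in sporozoite development. The evidence is thin, so judge the size from your own counts, against the scatter in blood. Do not write the pattern off as failed sequencing.

A falling background raises every target's percentage of total reads, by different amounts in different replicates. Recalculate using only target reads, compare with the matching feed, and set aside mutants starting under about 1%.

That fixes the arithmetic, but your top five could still reflect interactions with Δmap2. If the share drops or wanders, treat the list as provisional. Pilot Δhap2 through to glands, rescreen in it, and clone the mutants that are reproducibly depleted there.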